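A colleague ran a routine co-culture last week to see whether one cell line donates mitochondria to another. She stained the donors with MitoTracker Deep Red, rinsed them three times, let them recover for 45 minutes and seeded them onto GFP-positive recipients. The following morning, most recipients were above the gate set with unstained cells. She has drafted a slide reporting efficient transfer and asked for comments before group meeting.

The slide's conclusion cannot be drawn yet, chiefly because 45 minutes is too short a recovery. The donors were probably still releasing dye, which would stain the recipients' existing mitochondria. Rinsing does not stop that release, and an unstained gate cannot distinguish it from transfer.

She should repeat the experiment with donors stained the previous day. After a PBS rinse and five medium washes, they should stay attached in dye-free medium overnight at minimum, and ideally for 24 hours. She should then discard the medium, rinse, harvest and wash the pellet twice before seeding.

Evidence for that duration is narrow and based on imaging, so she should test it on her cytometer. She can let rested donors condition medium for the length of the assay, filter it and apply it to recipients. Their positive fraction and median fluorescence should match those obtained using unstained donors. Testing just the last rinse would miss dye released later. Since dye may also cross cell contacts, the final claim needs confocal imaging and a mitochondrially targeted fluorescent protein.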